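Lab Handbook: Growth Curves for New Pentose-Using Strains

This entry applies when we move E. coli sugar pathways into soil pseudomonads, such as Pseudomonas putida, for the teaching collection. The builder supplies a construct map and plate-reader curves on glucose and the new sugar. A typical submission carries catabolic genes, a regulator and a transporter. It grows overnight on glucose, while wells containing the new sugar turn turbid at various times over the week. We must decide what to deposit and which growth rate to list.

When lags are long and variable, look for a harmful or overactive component before adding transport or strengthening promoters. Native regulation and single-copy integration do not ensure tolerable expression in a new species. In P. taiwanensis with a XylE-containing xylose isomerase module, araE impairs arabinose growth under just those conditions, whereas araCBAD alone works well. Results elsewhere are mixed, so test each host.

1. Document the background, because existing genes determine what is needed. The P. taiwanensis guidance applies to a host lacking gcd and expressing xylE, xylA, evolved xylB, talB and tktA.
2. Build the minimal cassette, because existing uptake may suffice. For arabinose, integrate araC and araBAD with their native divergent promoter region. Keep any added transporter and its promoter in a separate variant.
3. Monitor independent clones on both sugars for up to a week, since glucose alone can conceal the defect. List lag separately from rate, which is the slope of ln(OD) against time. A rate measured after late, uneven takeoff may belong to a mutant.
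4. Purify and retest colonies from late wells. One batch can select mutants, and prompt regrowth suggests a heritable change.
5. Sequence isolates from independent cultures, starting with the cassette. Recurrent stops or frameshifts mark a gene for removal. For missense changes, test a deletion, because the function may still be required. A necessary enzyme such as XylB can need adjustment in a new host, plausibly toward lower activity, yet deleting it abolishes growth on xylose.
6. Reconstruct the change in the unevolved parent, since isolates may carry other mutations. When both lag and rate match the isolates, deposit the reconstruction, list its rate and release the module for other strains.

If the minimal cassette fails, try weak, graded transporter expression. Some hosts, or low sugar concentrations, may really need additional uptake.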